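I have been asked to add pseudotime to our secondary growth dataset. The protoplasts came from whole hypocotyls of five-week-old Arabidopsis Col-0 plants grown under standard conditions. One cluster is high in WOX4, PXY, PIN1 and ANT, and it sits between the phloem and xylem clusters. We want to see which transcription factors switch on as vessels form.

Those markers can mislead in debarked wood, where initials are mostly lost and rays expressing WOX4, PXY and PIN1 can pass for the origin. Reports on that are mixed, so with peeled stems I would check against microdissected references. But normally grown Arabidopsis has no rays, and whole hypocotyls retain their cambium. I have no reason to dissect anything here.

I will root the trajectory in the marker-rich cluster as usual, confirm that meristem genes fall and wall genes rise toward vessels, and rank transcription factors by their onset.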